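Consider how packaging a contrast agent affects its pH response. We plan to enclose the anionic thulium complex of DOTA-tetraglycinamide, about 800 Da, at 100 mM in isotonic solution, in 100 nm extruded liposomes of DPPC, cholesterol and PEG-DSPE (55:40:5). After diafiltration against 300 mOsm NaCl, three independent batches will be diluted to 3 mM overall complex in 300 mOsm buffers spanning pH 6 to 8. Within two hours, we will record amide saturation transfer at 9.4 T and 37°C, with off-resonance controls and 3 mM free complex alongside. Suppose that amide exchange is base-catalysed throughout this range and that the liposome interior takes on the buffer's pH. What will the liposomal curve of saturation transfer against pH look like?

The detail to notice is that the amides exchange with water inside the liposomes, whereas we observe mainly water outside, so saturation must cross the bilayer. Diluting 100 mM to 3 mM puts about 3% of the water inside. With a rough water permeability of a few to ten micrometres per second, a water molecule leaves a 100 nm vesicle within several milliseconds, a rate of hundreds per second. The interior holds 0.4 M amide protons against about 110 M water protons, so even amide exchange at several thousand per second saturates that water at only tens per second. The membrane therefore passes on most of the saturation.

We might also wonder whether warming or changing pH releases the complex, leaving us measuring free agent. That would require a charged, 800 Da molecule to cross a saturated bilayer containing 40% cholesterol, which suppresses the leaky melting transition of DPPC. The solutions are osmotically matched, and the lipids barely hydrolyse in two hours at pH 6 to 8, so leakage should be negligible.

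We therefore expect the liposomal curve to resemble that of the 3 mM free complex, perhaps at slightly lower amplitude. Saturation transfer will be weak at pH 6 and climb through pH 7 as base-catalysed exchange accelerates. It will flatten or turn over towards pH 8 if exchange outruns the saturating field. The packaged agent keeps its pH response.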